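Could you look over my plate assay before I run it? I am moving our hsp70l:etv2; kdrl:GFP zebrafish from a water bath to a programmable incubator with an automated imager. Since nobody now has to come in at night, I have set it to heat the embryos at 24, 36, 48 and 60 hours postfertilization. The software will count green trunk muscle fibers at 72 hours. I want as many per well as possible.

Keep the 24-hour step and delete the rest from your default program. One shock should give plenty of green fibers, whereas your four should leave essentially none. Etv2 normally acts briefly, and driving it repeatedly can wipe out even the reporter of its own target, kdrl. Fast muscle responds only at about 22 to 30 hours, so the later steps add harm without recruiting fibers.

Validate the incubator on one plate:

1. Use a probe to confirm that the wells hold 38.5°C for 30 minutes.
2. Give separate groups one, two or four shocks, all starting at 24 hours and imaged at 72.
3. Heat siblings lacking the etv2 transgene alongside each group.
4. Record intersomitic vessel brightness and cardiac edema as well as fiber counts. Dim native vessels suggest toxicity or lost identity.

That check matters because the evidence on repeated shocks is qualitative. If you later adapt the assay to cultured human cells, also try several days of continuous ETV2, with and without withdrawal, since those cells can convert while it stays on.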